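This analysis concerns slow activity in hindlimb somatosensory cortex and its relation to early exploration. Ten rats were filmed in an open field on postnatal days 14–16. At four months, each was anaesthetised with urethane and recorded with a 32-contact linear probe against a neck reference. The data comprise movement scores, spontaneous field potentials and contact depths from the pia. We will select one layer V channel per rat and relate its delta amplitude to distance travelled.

Channel selection will follow the standard adult landmarks. These mislead in recordings made at P14–16, when immature middle-layer synaptic currents leave the reversal around 750–900 µm and the largest negativity in layer VI. Here, only the filming took place at that age, and the cortex was mature when recorded.

We will therefore locate the abrupt polarity reversal near 400 µm, in layers II–III, and select the channel with the largest negative waves beneath it as layer V. Its root-mean-square amplitude at 0.5–3 Hz will be regressed on distance travelled.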